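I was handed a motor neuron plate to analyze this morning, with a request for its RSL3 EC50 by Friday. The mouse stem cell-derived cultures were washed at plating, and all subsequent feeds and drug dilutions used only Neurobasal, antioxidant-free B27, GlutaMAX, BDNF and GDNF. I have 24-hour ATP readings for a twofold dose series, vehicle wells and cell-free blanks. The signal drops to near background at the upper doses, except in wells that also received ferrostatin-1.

My first instinct is to normalize to vehicle and fit an ordinary dose-response curve. Is there any reason not to?

There would be if the cells had been dosed in β-mercaptoethanol. Many motor neuron recipes include it, and it can shield cells from RSL3 even with antioxidant-free B27, although the drug acts below cysteine supply. Findings on that differ among labs, so with such a recipe I would check by running plates with and without it.

But I have the complete ingredient list, and nobody added a thiol supplement. The same medium went into the dilutions, and the wash and later feeds take care of carryover from differentiation. There is nothing to remove and no reason for another arm.

I'll go ahead and calculate viability as 100 × (treated − blank) / (vehicle − blank), fit a four-parameter logistic curve against log concentration, and inspect both plateaus. Friday's report will give the EC50, its confidence interval and the medium used, and will note that the ferrostatin-1 rescue supports ferroptosis.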